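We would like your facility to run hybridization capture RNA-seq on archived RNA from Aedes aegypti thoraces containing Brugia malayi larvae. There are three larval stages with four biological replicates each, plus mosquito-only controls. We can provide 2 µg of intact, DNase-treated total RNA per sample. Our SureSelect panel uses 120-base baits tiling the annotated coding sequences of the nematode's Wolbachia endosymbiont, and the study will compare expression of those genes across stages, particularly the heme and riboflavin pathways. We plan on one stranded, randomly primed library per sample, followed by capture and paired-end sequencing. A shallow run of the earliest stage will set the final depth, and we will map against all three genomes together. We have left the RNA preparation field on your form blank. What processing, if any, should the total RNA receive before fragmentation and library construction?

Wolbachia messages will be a tiny share of this RNA, beneath both mosquito and nematode transcripts, so I first consider whether to enrich them before making libraries. Poly(A) selection is ruled out because bacterial messages lack the long, stable tails it needs. It would discard the very transcripts you want.

Ribosomal depletion is more tempting, perhaps with removal of polyadenylated host RNA as well. But your baits cover coding sequences, so capture should already leave most ribosomal and host fragments behind. Further enrichment would probably improve the on-target share somewhat, while each extra binding and cleanup step would lose rare molecules. Standard depletion probes may also match mosquito and nematode rRNA unevenly. As the larvae grow and the mixture changes, that could introduce a processing difference that tracks stage.

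The best argument for depletion is that it could let more of your 2 µg fit into a single library. That matters because deeper sequencing stops helping once the distinct captured molecules have all been read. Still, 200 ng contains around two trillion fragments of library size. If only one in 100,000 were Wolbachia message, that would be about 20 million, and converting a few percent would give useful counts across a genome of roughly 800 coding genes. The true share could be lower, but your pilot uses the earliest stage, where I expect material to be scarcest.

I see no need for other treatment. The RNA is intact and already DNase-treated, and random priming suits bacterial transcripts. The mosquito-only controls and joint mapping should expose host sequences that cross-hybridize.

I would enter "total RNA, no poly(A) selection and no rRNA depletion" on the form and go straight to fragmentation at the highest input the library kit supports. I am confident about avoiding poly(A) selection and reasonably sure depletion is unnecessary. When setting depth from the pilot, I would count distinct fragments over the heme and riboflavin genes, so that PCR duplicates do not overstate coverage.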